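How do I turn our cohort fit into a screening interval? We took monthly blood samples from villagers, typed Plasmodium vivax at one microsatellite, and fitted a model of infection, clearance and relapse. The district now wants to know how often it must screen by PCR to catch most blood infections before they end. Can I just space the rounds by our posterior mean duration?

Treat that mean as a probable lower bound. With one marker, a persistent infection resembles several brief ones linked by matching relapses, and such models tend to prefer the brief ones. Both duration and time to relapse come out short, so you could schedule more rounds than you need. Simulate your cohort with true durations up to several times your estimate, refit with the same priors, and keep every duration that gives an answer like yours. Work out the screening interval across that range, even where it exceeds your upper credible limit.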